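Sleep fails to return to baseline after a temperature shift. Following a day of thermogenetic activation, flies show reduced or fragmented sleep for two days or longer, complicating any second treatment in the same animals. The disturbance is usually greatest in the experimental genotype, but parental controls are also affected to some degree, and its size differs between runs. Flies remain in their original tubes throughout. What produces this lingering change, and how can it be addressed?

My best bet is that the warm day spoils the tubes, since controls are affected and the size varies between runs. Heat dries and shrinks the food, and underfed flies sleep less. Flies kept awake by activation may be hit harder. Use a longer, fresh, well-sealed food plug, keep humidity near 60 to 70%, and move all genotypes to fresh tubes at lights-on after heating. If you use mated females, larvae also churn the food and trigger beams, so use males or virgins.

Next is an aftereffect of heat itself, including a clock shift, which would show as displaced morning and evening peaks. Use the mildest effective treatment, often 27 to 29°C for 6 to 12 hours from a 21 to 22°C baseline. Log the temperature beside the monitors, because slow cooling or overshoot could also explain variable runs.

Finally, activation may have a lasting effect of its own, which would explain the excess in the experimental genotype.

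To separate these, heat all three genotypes, then give half fresh tubes and sham transfer the rest back into their old ones. Include unheated siblings. Recovery on fresh food implicates the tubes, persistence in all heated groups implicates heat, and persistence only in experimental flies implicates the neurons. In that last case, if your target is in the brain, try adding tsh-Gal80 to block ventral nerve cord expression. The later sleep loss may come from cord cells in the same driver, so you might remove it while keeping the effect during activation.

Give the second treatment once sleep matches unheated siblings, allowing three or four days. If it never does, use separate cohorts.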